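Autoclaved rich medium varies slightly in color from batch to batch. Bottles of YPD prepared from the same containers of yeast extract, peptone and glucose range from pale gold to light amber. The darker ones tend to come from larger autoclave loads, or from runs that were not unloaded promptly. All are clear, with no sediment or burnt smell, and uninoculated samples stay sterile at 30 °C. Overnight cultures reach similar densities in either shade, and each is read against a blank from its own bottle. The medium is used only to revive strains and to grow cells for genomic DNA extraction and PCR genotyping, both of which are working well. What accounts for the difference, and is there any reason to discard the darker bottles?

The darker bottles are fine to keep. The color comes mainly from the Maillard reaction between glucose and amino compounds in the peptone and yeast extract, with a little caramelization. Large loads and late unloading keep the medium hot for longer, so it browns more. Light amber represents very little nutrient loss, as your normal growth and successful preps confirm, and blanking against the same bottle already corrects the OD readings.

Nothing needs changing for strain revival or genotyping. If you ever want more uniform medium, for growth rate measurements for example, there are two easy options:

1. Autoclave the glucose separately, which works best. Sterilize 10 g yeast extract and 20 g peptone in 900 mL water, then add 100 mL of sterile 20% glucose after cooling.
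2. Keep autoclaving everything together, but use similar load sizes and unload as soon as it is safe. About 15 to 20 minutes at 121 °C suits small bottles, and large loads should still get their full sterilizing time.

Discard a bottle only if it turns cloudy, comes out dark brown with a burnt smell, or supports noticeably poorer growth.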